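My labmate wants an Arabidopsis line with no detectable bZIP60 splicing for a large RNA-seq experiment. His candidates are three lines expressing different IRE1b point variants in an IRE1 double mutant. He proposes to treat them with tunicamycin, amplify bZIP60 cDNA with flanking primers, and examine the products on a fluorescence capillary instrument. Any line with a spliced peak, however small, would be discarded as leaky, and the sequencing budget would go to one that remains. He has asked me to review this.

The rejection rule needs changing, because it could throw away all three lines even if every variant is inactive. This assay gives a faint spliced-size peak in the IRE1 double mutant itself, and also from genomic DNA. A small peak shows leakiness only when it rises above that background.

I recommend the following procedure.

First, he should extract fresh genomic DNA and adjust it to the unspliced template input of the tunicamycin-treated cDNA. Several replicates should go through the same PCR and capillary run as the candidates, together with a no-template reaction. He should add treated wild type as a positive control, and the treated parental double mutant, which he already has and which also controls for reverse transcription.

Second, he should look at the no-template reaction. If the peak is there, he must clean up and repeat before judging any line.

Third, he should fix a threshold from the genomic DNA replicates, such as three standard deviations above their mean, and compare each candidate's uncorrected signal with it. This comparison replaces his rule and matters more than anything else here.

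Fourth, if the genomic DNA signal is stable, he should subtract it to estimate any residual activity. The parental mutant should then sit at about zero. If it does not, genomic DNA and cDNA are not giving equal background, and he should resolve that before classifying the lines.

He does not need percent splicing for this choice. The unspliced peak is likely to saturate, so a percentage would first require template dilutions showing that both peaks are linear.

With the controls in order, he should discard lines that clear the threshold. A line that stays below it, in a run where wild type responds strongly, should be recorded as "not detected above background" and taken forward for sequencing.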